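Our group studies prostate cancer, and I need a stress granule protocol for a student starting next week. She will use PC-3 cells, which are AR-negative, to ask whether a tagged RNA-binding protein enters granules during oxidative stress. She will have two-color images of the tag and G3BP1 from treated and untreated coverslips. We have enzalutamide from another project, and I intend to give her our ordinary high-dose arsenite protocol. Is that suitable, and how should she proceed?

Yes, give her the ordinary protocol. The deciding fact is that PC-3 cells lack the androgen receptor (AR).

In AR-positive lines such as LNCaP, enzalutamide lowers the threshold for assembly, so that 20 µM arsenite induces granules when neither agent would alone. That mild combination, followed over time, is the way to test AR's contribution, because high doses hide the delay caused by AR siRNA. Enzalutamide does not sensitize PC-3 cells, however. Adding it to a mild dose would gain her nothing, and her question needs plenty of granules to examine.

She can proceed as follows.

1. Seed cells expressing the tagged protein on coverslips, with matched cells expressing the tag alone. Keep expression modest, since overexpressed RNA-binding proteins can form foci without stress.

2. Treat one set with your standard high dose of arsenite for the usual period. Give the other set vehicle for the same time.

3. Fix both sets together and stain for G3BP1. On a spare coverslip, co-stain G3BP1 with YB-1 to confirm that the treatment produces stress granules.

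4. Image all samples with the same settings, avoiding saturated pixels. Use single-color samples to rule out bleed-through between channels.

5. Check that treated cells contain clear granules and that vehicle cells have few or none. If induction fails, check the arsenite stock and the staining before interpreting the tag.

6. Outline granules using only the G3BP1 channel. For each cell, divide the background-corrected tag intensity inside granules by that in the surrounding cytoplasm.

7. Compare this ratio with the tag-only control across independent cultures.

If the tagged protein is consistently enriched and the tag alone is not, she can report recruitment to arsenite-induced granules. Go ahead with the high dose and a single fixation, and leave the enzalutamide out.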